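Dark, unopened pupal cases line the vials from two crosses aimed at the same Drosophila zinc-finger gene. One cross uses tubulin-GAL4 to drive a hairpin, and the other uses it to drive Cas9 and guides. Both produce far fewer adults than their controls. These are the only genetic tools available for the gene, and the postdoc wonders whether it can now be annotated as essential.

A dead pupa reflects either loss of the target or collateral damage. Almost any serious damage can kill, so two reagents with different off-targets can give identical vials. Only removing one cause at a time separates them. First remove the reagents by scoring trans-heterozygous germline nulls at the same temperature, and annotate the gene as essential if they die too. If they thrive, put each reagent into that null background beside wild-type controls. With no target left to lose, continued death must be an artifact, while protection points to genetic compensation.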